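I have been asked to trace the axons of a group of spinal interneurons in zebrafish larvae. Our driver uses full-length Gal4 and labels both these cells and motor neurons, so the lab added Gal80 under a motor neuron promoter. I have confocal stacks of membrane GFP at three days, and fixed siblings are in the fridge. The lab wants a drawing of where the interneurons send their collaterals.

My first impulse is to trace everything green, but that assumes the motor neurons went dark. Gal80 can fail across a whole group that expresses the gene its promoter came from, probably because Gal80 and Gal4 levels vary. I would then draw motor neuron branches as interneuron collaterals. I know this problem from flies and have no failure rate for fish, so I need to look.

Every cell type of the original driver stays on my sheet. I will counterstain the siblings with motor neuron markers, inventory GFP-positive somata in each larva, and strike off a type only when I can see that it lacks GFP. Primary and secondary motor neurons get separate checks, since silencing one says little about the other.

Wherever motor neurons persist, I will trace them first, using their known dendrites and ventral root exits. The remaining fibers go provisionally to the interneurons, and inseparable bundles stay unassigned. Then I will confirm the collaterals, especially their tips, with an independent, narrower driver whose somata I have also checked. Any interneuron verifiably labeled alone can be traced directly.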